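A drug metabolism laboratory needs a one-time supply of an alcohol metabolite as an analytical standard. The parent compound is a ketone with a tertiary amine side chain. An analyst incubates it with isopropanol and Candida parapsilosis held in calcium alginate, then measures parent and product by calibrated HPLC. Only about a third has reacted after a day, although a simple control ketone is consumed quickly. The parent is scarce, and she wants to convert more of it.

These readings arise as ketone diffuses through the gel and is reduced inside the cells by NADH, which isopropanol replenishes. A fast substrate reaches its plateau well before sampling, whereas a slow one reveals how active the whole bead is.

**Question 1. What should she change first, and why?**

She should try zinc as the gelling ion. Calcium is customary because it is gentle, but fresh zinc beads can reduce a reluctant ketone much further, even one carrying an amine. Her control would look good in either gel. The yeast's well-characterized carbonyl reductase contains zinc and can itself regenerate NADH from isopropanol, so keeping cells alive may matter little. This explanation is unproven, and gel permeability might contribute.

**Question 2. How should she prepare and assess the beads?**

She dissolves 0.8 g sodium alginate in 40 mL water at 50 °C, cools it, adds 4 g lyophilized cells in 20 mL water and stirs for an hour. She drips half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, aiming for 1.5–2 mm beads. After 12 hours of curing, she washes them three times with 50 mM Tris, pH 7.5.

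In small vials at 30 °C, she shakes 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM parent and 4% v/v isopropanol. A free-cell vial with identical biomass and ketone concentration shows what entrapment contributes. She measures conversion at 2, 4, 8 and 24 hours and verifies enantiomeric excess before committing her stock.

**Question 3. When would the advice change?**

Calcium is preferable for extended reuse, because zinc beads fade faster after the first few cycles. The evidence also covers just one strain and few ketones. With a zinc-independent reductase or glucose-driven regeneration, she should not presume that zinc will lead.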